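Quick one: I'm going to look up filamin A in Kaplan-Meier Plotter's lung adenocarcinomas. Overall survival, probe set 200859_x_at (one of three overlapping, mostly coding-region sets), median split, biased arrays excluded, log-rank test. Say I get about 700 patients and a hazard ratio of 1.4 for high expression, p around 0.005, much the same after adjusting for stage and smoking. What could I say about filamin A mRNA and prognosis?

The first consideration is whether 200859_x_at faithfully reports filamin A. The x suffix means that some probes may cross-hybridise, so the signal could include other transcripts. To create this association, however, the contaminating signal would have to move many patients across the median and itself track survival. Filamin A is abundantly expressed, so its own transcript should dominate, and the summary across multiple probes limits the influence of a few poor ones. Random measurement error would generally pull the hazard ratio towards one. A probe artefact is therefore unlikely. The other two sets should agree, and checking them is quick, although their overlap makes agreement a technical check rather than independent replication.

A second consideration is that the database pools cohorts with different outcomes. A spurious association could arise if poorer-surviving cohorts also had systematically higher signals. Common normalisation and removal of biased arrays reduce that risk, while stability after adjustment for stage and smoking argues against the most obvious differences in case mix. Residual cohort effects could shift the estimate, but nothing given suggests that they account for it. The adjusted analysis will probably include fewer patients because clinical annotation is incomplete, so its sample size should be stated.

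The result would support saying that, in about 700 lung adenocarcinomas, above-median filamin A mRNA, measured by 200859_x_at, was associated with shorter overall survival, with about a 40% higher hazard of death that persisted after adjustment for stage and smoking. The hazard ratio and p value imply a 95% confidence interval of roughly 1.1 to 1.8, and the prespecified median split avoids the inflation caused by searching for a best cutoff. This is a modest prognostic association in bulk tumour tissue, including its stroma, and does not by itself show that filamin A drives progression or usefully predicts an individual's outcome.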